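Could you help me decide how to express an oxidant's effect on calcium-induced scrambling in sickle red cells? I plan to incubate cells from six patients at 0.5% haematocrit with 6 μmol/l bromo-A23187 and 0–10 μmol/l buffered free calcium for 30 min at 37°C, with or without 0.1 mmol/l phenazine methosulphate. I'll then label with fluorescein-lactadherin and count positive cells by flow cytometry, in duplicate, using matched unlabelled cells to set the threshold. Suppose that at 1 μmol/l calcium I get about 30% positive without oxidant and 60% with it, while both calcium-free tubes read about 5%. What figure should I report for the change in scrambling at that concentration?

The readout is the fraction of cells binding enough lactadherin to cross a fluorescence threshold. It therefore measures how many cells expose phosphatidylserine after 30 minutes, rather than how much lipid has moved or how quickly. Lactadherin binding does not require calcium, so the comparison across calcium concentrations is fair.

Signal could be hidden if oxidised cells shed phosphatidylserine in microvesicles. To alter this count, however, shedding would have to strip enough from a scrambled cell to return it below threshold, or destroy a substantial share of positive cells. Vesiculation over this period should remove only a small part of the membrane, while active scrambling replenishes the outer leaflet. Some dimming is plausible, but widespread conversion to negative cells is not, and no correction is warranted for a figure expressed as positive cells.

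Signal could instead be added by oxidant-induced autofluorescence. The matched unlabelled cells account for that background, and the equal calcium-free readings argue against both an optical artefact and calcium-independent membrane damage. If the oxidant had no effect on calcium-induced exposure, both tubes at 1 μmol/l would read about 30%.

The figure to report is an increase of about 30 percentage points, from 30% to 60% phosphatidylserine-positive cells at 1 μmol/l free calcium, which is a doubling. Subtracting the 5% calcium-free background gives 25% and 55%, so the calcium-dependent component rises by the same 30 points, or 2.2-fold, and should be labelled as background-corrected if quoted. The final value should be the mean of the six patients' paired differences with its confidence interval, described as a change in the proportion of exposing cells.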